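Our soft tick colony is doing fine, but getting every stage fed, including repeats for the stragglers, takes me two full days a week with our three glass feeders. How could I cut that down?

I'd drop the straggler repeats first, then feed in cohorts. Most soft tick nymphs and adults tolerate months without a meal, so anything that refuses can join the next scheduled group.

Divide the colony into four dated cohorts and feed one each week, sorted by size. As a starting point, offer nymphs a meal every four weeks and breeding adults every eight, while reserve adults can wait three or four months. Keep a weekly slot for the youngest feeding stage, which starves soonest.

On the day, run all three feeders together, give each batch 60 minutes and prepare the next while they feed. Loading ticks into interchangeable cups beforehand speeds changeovers, and a sieve can separate engorged from unfed ticks of the same stage. That should bring you down to roughly half a day to a day.

If you're still waiting on feeder space, add three more on a manifold from the same circulator, checking that each reaches 37°C. For large batches, a shallow dish of blood covered with Parafilm on a warming plate gives more area cheaply. If sorting is the slow part, you may simply be rearing more than you use, so breed fewer females.

Change half the colony first, and check that moulting and egg output hold up for two cycles before moving the rest.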